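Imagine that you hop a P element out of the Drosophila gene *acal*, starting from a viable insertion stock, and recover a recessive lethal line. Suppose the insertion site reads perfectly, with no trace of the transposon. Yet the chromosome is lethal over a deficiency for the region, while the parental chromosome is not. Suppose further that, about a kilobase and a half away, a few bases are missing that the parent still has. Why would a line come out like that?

We know that this happens better than we know why. A lethal excision can leave a clean site, still be an allele of the locus, and carry a tiny indel one or two kilobases off. The evidence is thin, resting on one insertion in this gene, so don't carry that distance over to other insertions.

Perhaps repair after excision made the indel, and the indel kills the animal. Or perhaps it is incidental, and the real lesion lies elsewhere in the region. Either way, your first read never reached it, and a routine gel would have shown a normal band.

What saved this line was the deficiency cross, with the parent as a control. Make that cross before you blame the background.

Next, cross to independent alleles and to mutants in neighboring genes. Using a GFP balancer, pick nonfluorescent embryos and finish sequencing the gene and flanks against the parent, background strain, reference and other alleles. Confirm the indel by independent PCR. Try transgenic rescue, which implicates a region but no particular bases. Keep the line, and report the indel as a candidate.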